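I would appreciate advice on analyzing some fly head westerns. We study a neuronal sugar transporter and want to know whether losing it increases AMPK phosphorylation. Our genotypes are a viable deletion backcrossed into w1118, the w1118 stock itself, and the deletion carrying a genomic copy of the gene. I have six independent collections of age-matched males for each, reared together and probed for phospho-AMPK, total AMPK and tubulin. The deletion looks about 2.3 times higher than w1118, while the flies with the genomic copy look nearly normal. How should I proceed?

A rise of two- to threefold in head phospho-AMPK can come simply from driving an RNAi hairpin in neurons, whatever its target. That observation has had little independent testing, but it is why knockdowns should be checked against a driven non-targeting hairpin. You removed the gene by deletion, and none of your three genotypes expresses a hairpin. The similar size of your increase is no reason for concern, and the matched w1118 stock is your proper reference.

1. Check that the bands are unsaturated and within the linear range of detection, and subtract background in the same way for every lane.
2. Divide phospho-AMPK by total AMPK for each sample. Examine total AMPK over tubulin as well, so that you can distinguish altered phosphorylation from altered protein abundance.
3. Count each independent collection as one replicate. Average any repeat lanes from a single lysate, leaving six values per genotype.
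4. Take logarithms of the ratios and fit a model with genotype as a factor. If you used several gels, include gel as a block. Each gel should carry all three genotypes, so rerun any that do not.
5. Test deletion against w1118 to estimate the effect of losing the gene. Convert the difference and its 95% confidence limits back to fold changes.
6. Test the rescued flies directly against the deletion, and also report how close they come to w1118. This addresses the possibility that a linked mutation survived backcrossing and caused the increase.
7. Plot every replicate beside a representative blot.

If the deletion is reliably higher and the genomic copy brings it back down, you can conclude that loss of the transporter increases AMPK phosphorylation in heads. You need no additional control stocks for that claim.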